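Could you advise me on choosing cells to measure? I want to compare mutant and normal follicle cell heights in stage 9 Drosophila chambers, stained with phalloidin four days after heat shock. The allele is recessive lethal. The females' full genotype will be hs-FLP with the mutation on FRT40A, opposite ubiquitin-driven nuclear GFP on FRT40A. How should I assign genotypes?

Lethality needn't trouble you, since the females are heterozygous outside their clones.

Reading identity from fluorescence does raise the question of whether two populations could share a label and blur each other's measurements. Heart-lining cells sorted by general endothelial markers, for example, come mixed with vessel cells. In follicle cell MARCM, non-mutant cells can turn green from stage 6 and weaken the apparent phenotype, probably because actin-Gal4 defeats Gal80. Your chambers are old enough, but that leak requires a label controlled by those proteins, and your flies have neither.

Use ordinary negative marking at stage 9. Take GFP-negative patches with bright twin spots as mutant, and compare them with nearby green cells. Follow that method's usual handling, since damage can also remove GFP: separate with needles, fix before pipetting, and process ovaries that cannot form clones alongside.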